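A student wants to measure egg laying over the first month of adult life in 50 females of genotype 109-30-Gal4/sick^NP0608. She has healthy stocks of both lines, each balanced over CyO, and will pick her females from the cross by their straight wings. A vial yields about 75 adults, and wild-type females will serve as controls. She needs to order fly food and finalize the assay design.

**Question 1. How many vials will supply her 50 females?**

No practical number will. The tempting answer is four, based on one third of adults having straight wings and half of those being female. That assumes the driver is harmless. In fact, 109-30-Gal4 lies within *sickie* (*sick*) and does not complement the lethal allele sick^NP0608. Both parents therefore contribute a *sick* mutant chromosome to the class she wants, and its expected share of adults is about zero.

**Question 2. How should she check a cross before ordering food for it?**

She should first find the driver's host gene. Where this is unknown, splinkerette PCR identifies it through BstYI digestion of genomic DNA, adaptor ligation, two nested PCR rounds and sequencing of the flanking fragment. She confirms the assignment with a complementation test against a lethal allele and an expression comparison with an independent Gal4 insertion in the gene.

Next she scores n adults from a pilot. If the class is fully viable, the probability of missing it is (2/3)^n. If none appear, its approximate 95% upper frequency limit is 3/n. This check is useful because the known failure concerns one allele, without counts or a lethal stage. Occasional survivors are possible, and other alleles may behave differently.

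Only a surviving class justifies an order. Its fraction is f = v/(2 + v), where v is viability relative to curly siblings, and N females require an average of 2N/(Af) vials at A adults each.

**Question 3. How can she still ask whether *sick* affects egg laying?**

She can express *sick* RNAi with 109-30-Gal4, using temperature-sensitive Gal80 to delay knockdown until adulthood. Her controls should carry the same driver and undergo the same temperature shift. Wild-type controls alone would confuse the effect of knockdown with that of the driver's own impaired *sick* copy.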